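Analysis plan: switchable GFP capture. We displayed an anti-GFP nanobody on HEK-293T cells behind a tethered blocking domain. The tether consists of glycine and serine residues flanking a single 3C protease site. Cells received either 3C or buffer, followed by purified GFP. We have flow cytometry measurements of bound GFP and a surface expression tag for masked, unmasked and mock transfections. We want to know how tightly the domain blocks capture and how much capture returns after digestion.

We first considered whether the buffer sample represents intact protein. That assumption can fail when a linker is broadly cleavable by matrix metalloproteinases (MMPs). HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can activate such a construct almost fully. Marimastat leaves residual activity, so complete masking may require knocking out all five genes. Results are mixed between laboratories, and anyone using such a linker should check it against a version the host cannot cut.

Our tether contains only a 3C site, and these cells lack that protease. We will therefore analyze the parental cell data as usual, with no need for inhibitor or knockouts.

1. We will gate live single cells and subtract the mock GFP signal.
2. We will normalize each corrected signal to surface expression.
3. We will calculate leak as buffer-treated divided by unmasked, and recovery as digested divided by unmasked.
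4. We will report both for each independent transfection.

Substantial leak will be read as incomplete blocking and will prompt a redesign of the mask.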